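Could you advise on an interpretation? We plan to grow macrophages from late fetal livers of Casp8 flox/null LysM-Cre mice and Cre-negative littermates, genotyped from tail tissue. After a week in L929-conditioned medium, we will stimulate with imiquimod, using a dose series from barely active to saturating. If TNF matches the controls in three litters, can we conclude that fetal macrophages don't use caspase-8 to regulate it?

Most people would ask whether saturation hid a difference, but your dose series covers that.

My concern is that you impose a costly defect, allow proliferation, and assume that the defect remains. Growth rewards any cell that evades it. A heat-sensitive yeast mutant can likewise regain its missing protein, possibly through selected mutations, and independent isolates can mislead together.

Your progenitors may die on losing their only working allele, leaving unexcised cells to make normal TNF in every litter. Tail DNA wouldn't reveal that, so you couldn't yet draw your conclusion.

I'm extrapolating from marrow, where your combination can fail to give deleted macrophages, perhaps because deletion comes too early. Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can give them without any necroptosis rescue, although not every lab finds the same. Pilot that genotype and medium together on your livers. Before interpreting TNF, test the differentiated cells by PCR and immunoblot for excision and loss of protein.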